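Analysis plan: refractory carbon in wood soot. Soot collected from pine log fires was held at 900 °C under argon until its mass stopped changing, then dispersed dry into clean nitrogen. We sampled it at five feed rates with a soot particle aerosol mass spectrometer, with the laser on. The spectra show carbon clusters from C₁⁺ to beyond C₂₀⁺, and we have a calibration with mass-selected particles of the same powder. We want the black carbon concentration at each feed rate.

Sum all fitted carbon clusters in nitrate-equivalent mass, then divide by the product of collection efficiency and a relative ionization efficiency calibrated on those same ions.

The sum needs to stop at C₄⁺ in fresh smoldering smoke, where the laser probably chars organics and creates C₅⁺ and larger clusters. Our soot has already been heated to constant mass at 900 °C, leaving essentially no organic material to char. Its large clusters represent refractory carbon that entered the instrument, so we will use the full sum at every feed rate.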